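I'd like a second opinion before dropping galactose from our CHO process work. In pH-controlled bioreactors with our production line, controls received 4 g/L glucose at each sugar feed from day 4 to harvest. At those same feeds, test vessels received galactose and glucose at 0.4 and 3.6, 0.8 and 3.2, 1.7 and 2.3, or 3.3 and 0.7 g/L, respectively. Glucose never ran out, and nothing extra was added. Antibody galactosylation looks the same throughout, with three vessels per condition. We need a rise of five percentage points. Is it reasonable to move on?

It is reasonable, provided the usual statistics agree.

A negative galactose result is suspect when the sugar was given as a few boluses over an undiminished glucose feed. It can look useless that way and still work as a large part of the feed. Your recipes, though, each total 4 g/L, with galactose supplying about 10 to 83% of the mass at every feed. You have already covered the conditions I would request in a retest, and you did so in the relevant line and vessels.

Finish the analysis in the normal way.

1. Check the glycan assay's reference sample and peak integration, and use one definition of galactosylation throughout.
2. Treat each vessel as one replicate. Plot its galactosylation against the galactose given per feed to look for a trend.
3. Estimate each condition's difference from control with a 95% confidence interval, using Dunnett's procedure because the control is shared.
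4. Compare the upper limits with your five-point requirement. If all fall below it, you have reasonably excluded a useful gain. If an interval includes it, add replicates for that condition before deciding.
5. Review titer, viability and osmolality, so that a failing culture does not distort the comparison.
6. Write down that galactose gave no useful increase in this line and process. Include the recipes, their mass basis and the schedule.
7. Move to another option, such as manganese. As a metal cofactor, it can be titrated with simple boluses.

Your outcome is plausible, because exchanging glucose for galactose has a mixed record across labs. Even where it helps, the contributions of sugar ratio, total dose and timing remain unresolved. Check again with a small feed series if you change cell lines. For this line, you can close the question once the intervals support it.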